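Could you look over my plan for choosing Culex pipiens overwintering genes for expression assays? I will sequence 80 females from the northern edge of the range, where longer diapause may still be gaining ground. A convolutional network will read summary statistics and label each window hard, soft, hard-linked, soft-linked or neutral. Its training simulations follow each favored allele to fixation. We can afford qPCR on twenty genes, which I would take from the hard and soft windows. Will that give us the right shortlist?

Alleles that are still spreading could drop off your list. In simulated mosquitoes, networks trained this way miss most centered partial hard sweeps, usually calling them linked and seldom soft, possibly because they resemble a completed sweep's flanks.

Results differ between labs, so test yours on a few hundred centered hard sweeps stopped at each of 0.3, 0.6 and 0.9 frequency, with fixed and neutral controls. If many are mislabeled, retrain with partial hard, partial soft and a linked class for each. Provided held-out detection improves at little cost, choose your twenty genes from both completed and partial calls.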